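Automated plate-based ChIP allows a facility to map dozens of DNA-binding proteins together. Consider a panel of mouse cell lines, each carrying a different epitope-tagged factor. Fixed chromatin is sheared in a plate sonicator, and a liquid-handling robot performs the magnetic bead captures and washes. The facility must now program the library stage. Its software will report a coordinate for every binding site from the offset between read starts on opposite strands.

Program the robot to ligate adapters to purified, sonicated DNA. After elution, crosslink reversal and cleanup, it should perform end repair, A-tailing, T4 ligation and indexing PCR. Keep shearing short and uniform across wells, and remove dimers without discarding short inserts.

On-bead Tn5 tagmentation is easier to automate, but it undermines the offset that the software measures. Sonicated fragments contain the crosslink, so forward reads begin to its left and reverse reads to its right. Tagmentation puts starts from each strand on either side and can enrich longer inserts, spreading signal over hundreds of bases. Consistent pipetting cannot correct this chemistry.

The evidence comes from few factors, so sequence several pilot wells paired-end. View isolated, strongly bound motifs across 200 bp and 2 kb. The background-corrected share of ends on their expected side should approach 1, whereas 0.5 signifies complete mixing. Then measure the lobe spacing d, shift each strand inward by d/2, smooth and call summits. Replicate agreement and summit-to-motif distances determine how close two motifs can be and still be distinguished.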